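It is easy to misread an excellent sort-purity report as proof of cell identity. The surface profile that isolates glial progenitors from spinal cord yields mostly neurons from embryonic rat dorsal forebrain. Both cell types meet the rule, so the instrument reports success.

A clean heart blot for the nerve marker PGP9.5 is equally deceptive. In mice, most of the band comes from heart muscle, so changes in muscle get reported as changes in innervation. Neither readout reveals who else carries the marker.

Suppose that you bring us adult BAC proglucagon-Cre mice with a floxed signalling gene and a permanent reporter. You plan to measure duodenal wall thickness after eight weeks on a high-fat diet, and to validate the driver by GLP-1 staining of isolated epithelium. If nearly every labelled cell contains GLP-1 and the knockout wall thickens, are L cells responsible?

That validation covers less tissue than the driver can act on, and a shared marker lets unexamined cells contribute under the target's name. Your epithelial percentage would reassure you much as the purity report does, while underlying tissue, like heart muscle, could supply the effect. L cells might get undeserved credit.

This driver also recombines in hormone-negative villus mesenchyme, appearing after birth for reasons still unproven. These cells can apparently produce a phenotype, though the evidence concerns one tumour suppressor. Bring intact adult tissue, request GLP-1, vimentin and α-smooth muscle actin, and score lamina propria alongside epithelium. Include labelled stroma in your specificity denominator. If both compartments express your gene, repeat the knockout with an epithelium-restricted driver.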